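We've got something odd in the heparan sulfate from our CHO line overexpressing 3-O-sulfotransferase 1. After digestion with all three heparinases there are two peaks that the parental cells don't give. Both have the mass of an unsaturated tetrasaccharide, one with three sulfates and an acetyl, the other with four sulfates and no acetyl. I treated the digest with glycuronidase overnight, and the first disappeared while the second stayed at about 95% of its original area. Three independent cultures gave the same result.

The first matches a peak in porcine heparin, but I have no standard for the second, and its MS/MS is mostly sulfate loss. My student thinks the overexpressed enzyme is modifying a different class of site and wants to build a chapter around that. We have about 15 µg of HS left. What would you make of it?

My best bet is that the second peak is the N-sulfated version of an ordinary 3-O-sulfotransferase 1 site. Two N-sulfates, one 3-O-sulfate and one 6-O-sulfate would account for the mass, and the enzyme accepts sites with either an N-acetylated or an N-sulfated glucosamine upstream.

Surviving glycuronidase could mean that the fourth sulfate is instead a terminal 2-O-sulfate, but 3-O-sulfated tetrasaccharides often resist without one. Glycuronidase prefers a 6-O-sulfate on the neighboring glucosamine, and yours may be on the reducing one. Losing the first peak shows only that the enzyme was active. Even a terminal 2-O-sulfate wouldn't establish a new class of site, because the residue that matters most is the internal uronate next to the 3-O-sulfated glucosamine. Finding 2-O-sulfated iduronate there would make your student's idea worth pursuing.

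I'd use leftover digest, or digest 3 to 5 µg if that gives enough LC-MS signal, and freeze the rest. Split it into an untreated control, fresh heparinases, and 2-O-sulfatase alone. Use the bacterial sulfatase that acts on unsaturated ends, keep salt low, and check that the trisulfated disaccharide converts in the same tube.

Loss of 80 Da with a retention shift establishes a terminal 2-O-sulfate, even if the product still resists glycuronidase. No shift favors an unsulfated end, though it doesn't prove it. If you have clean diode-array spectra of untagged material, cross-check against known compounds of both types: a terminal 2-O-sulfate moves the maximum near 232 nm about 2 nm lower. If fresh heparinases remove the peak, identify the resulting disaccharides, since they can reveal whether the internal uronate was sulfated. Keep everything near neutral and skip boiling, because these 3-O-sulfated reducing ends degrade readily.

For MS/MS, select a highly charged or sodium-exchanged precursor to suppress sulfate loss, or find a collaborator with negative electron transfer dissociation. You have too little for NMR, but a bovine intestinal heparin digest is a good place to look for the same compound. If retention and fragments match, isolate it from there for NMR.

Start more cultures now, and hold off on the chapter until the internal uronate is assigned.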